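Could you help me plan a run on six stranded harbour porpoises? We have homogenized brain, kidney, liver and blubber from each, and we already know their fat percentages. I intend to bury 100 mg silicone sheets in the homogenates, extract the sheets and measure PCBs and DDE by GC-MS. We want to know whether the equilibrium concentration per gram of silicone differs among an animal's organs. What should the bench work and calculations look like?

The essential addition is to weigh every sheet both before and after exposure. Silicone absorbs lipid along with its dissolved contaminants, so simply dividing by sheet mass overstates the concentration, sometimes by a quarter or more.

Your fat percentages cannot predict this. Expect brain to give about half the gain of kidney, although brain is fattier. A shared correction also falls short, because organs can differ twofold or more.

1. Clean the sheets with solvent, dry them and record each starting mass, m, on a microbalance. Yours may gain only 0.3 mg. Include procedural blanks and replicates.
2. Use two thicknesses between 125 and 350 µm, with enough homogenate that the sheets remove less than 5% of each contaminant.
3. Equilibrate at 4 °C. Give oily blubber two to three days without mixing. Give the lean tissues seven to nine days, moving the sheets eight to ten times daily.
4. Wipe each sheet, rinse it briefly with water, dry it and reweigh it before extraction. Calculate f = (final mass − m) / m.
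5. Measure the blank-corrected analyte amount, A, and calculate the polymer concentration as C = A / [m(1 + Kf)], using that sheet's own f. K is the compound's lipid/silicone partition coefficient, with 23 as a rough fallback. The lipid-based concentration is K × C.
6. Confirm equilibrium by checking that both thicknesses give the same C. Judge weighing noise from the blanks and replicates, particularly for brain, where scatter can rival the gain.
7. Compare organs within each porpoise, with and without correction. Expect a kidney-to-brain ratio to move by less than a tenth, which matters mainly if the contrast is small.

The organ pattern rests on little evidence, and some of your animals may reverse it. Weight gain is also only a proxy for lipid, but your own weighings are a better guide than borrowed values.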